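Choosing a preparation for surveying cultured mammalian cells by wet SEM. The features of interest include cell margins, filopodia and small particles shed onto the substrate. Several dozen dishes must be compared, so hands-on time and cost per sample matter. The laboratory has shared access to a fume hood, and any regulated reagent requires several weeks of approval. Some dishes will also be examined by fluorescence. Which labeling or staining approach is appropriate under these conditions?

Use aldehyde fixation followed by positively charged nanogold and gold enhancement. It outlines surfaces, which suits margins and filopodia, though small shed vesicles may stay faint. It takes about two hours per batch and avoids uranium approval and osmium handling. Only fixation needs the hood.

Grow cells to 30 to 50% confluence so their edges stay separate. Rinse gently with warm serum-free medium, then fix for 15 minutes in warm 4% formaldehyde with 0.1% glutaraldehyde, which preserves filopodia with little autofluorescence. Quench with 50 mM glycine. Do any fluorescence labelling and imaging now, because gold enhancement and the electron beam can both destroy the signal. Avoid detergent where possible, as it removes membranes and small particles, and use sibling dishes for intracellular targets.

Apply positively charged 1.4 nm gold at about 1 to 3 µM for 20 minutes, wash, enhance for about 5 minutes and rinse well with water. Image in 10 mg/mL glucose at 20 to 30 kV with backscattered electrons. Covering only the window, in a humid box, keeps reagent costs low.

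Before the survey, try 3, 5 and 10 minutes of enhancement on spare dishes, then hold the timing and microscope settings constant. Process eight to twelve dishes at once, with experimental groups mixed across batches. Include an enhancer-only control and a fully labelled cell-free dish with the same coating and complete medium, because serum particles and coatings can bind gold and resemble shed material.

If the substrate labels too heavily, try gold-conjugated wheat germ agglutinin, bearing in mind that its signal depends on glycosylation. For cell outlines alone, 2% phosphotungstic acid for 30 minutes is cheaper, though less dependable for fine processes. Immunogold is better when you need to identify particles, for example by CD63.

If vesicle counts or internal membranes matter, request approval now for a membrane counterstain after the gold: osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead citrate. How many mammalian vesicles gold alone misses is uncertain, so compare a few dishes with and without counterstain before trusting the counts, even if the filopodia look sharp.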